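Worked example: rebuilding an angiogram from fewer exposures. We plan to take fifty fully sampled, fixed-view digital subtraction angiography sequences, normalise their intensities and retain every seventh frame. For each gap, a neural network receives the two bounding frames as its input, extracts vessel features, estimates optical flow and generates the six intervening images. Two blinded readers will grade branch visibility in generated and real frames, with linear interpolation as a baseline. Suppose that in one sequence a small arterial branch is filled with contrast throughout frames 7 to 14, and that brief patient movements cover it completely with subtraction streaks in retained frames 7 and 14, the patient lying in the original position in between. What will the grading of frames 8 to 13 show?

It is tempting to expect movement to degrade the real and generated frames equally, since they come from the same sequence. But each real frame is its own exposure, subtracted from the mask. During frames 8 to 13 your patient is back in register with that mask, so the streaks are absent and the filled branch is visible.

The generated frames depend entirely on frames 7 and 14, where the branch is completely covered. One clean endpoint might have let the network recover it, but here neither supplies it. Optical flow will probably treat the streaks as structures and carry or warp them across the gap. Could the network remove them and infer the vessel? It might smooth the streaks or continue a large, predictable artery, but it has little basis for restoring a small, wholly obscured branch. Anything it drew there would be a guess. Linear interpolation uses the same damaged inputs, so a tie between the methods would only mean that both had failed.

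Your readers should therefore grade the branch as clearly visible in real frames 8 to 13, and obscured or absent in both synthesised versions. Two spoiled frames in the full sequence become eight in the reconstruction. Count this as a real failure of sparse acquisition and report it separately, since an average over fifty sequences could hide it. Choosing clean neighbouring frames would fix it retrospectively, but in practice those exposures would not exist, so you would need motion detection that triggers extra ones.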